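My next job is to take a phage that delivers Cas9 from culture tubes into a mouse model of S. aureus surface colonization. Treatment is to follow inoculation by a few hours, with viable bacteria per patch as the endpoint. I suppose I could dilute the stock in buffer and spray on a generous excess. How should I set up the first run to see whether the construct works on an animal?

An excess won't make that a fair test. Even at 500 phage per cell, a buffer spray leaves no detectable dent in counts on mouse skin, so I could end up discarding a good construct. Swabbing on the identical amount in hydrogel does kill. Evaporation may keep the cells from expressing the payload, but I needn't prove that to choose a vehicle. For a patch with 2 × 10^4 CFU, I'll swab on 1 × 10^7 particles in hydrogel and read survival at 24 hours against non-targeting phage applied identically.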